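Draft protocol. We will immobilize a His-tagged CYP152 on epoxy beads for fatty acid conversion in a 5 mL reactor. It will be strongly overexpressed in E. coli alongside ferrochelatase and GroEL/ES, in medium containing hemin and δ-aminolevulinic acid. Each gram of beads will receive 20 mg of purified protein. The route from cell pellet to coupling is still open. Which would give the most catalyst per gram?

Comments. The beads are loaded by protein mass, although only molecules carrying a cofactor can work. Wherever neither purification nor coupling selects for the cofactor, unfilled protein travels through the process and takes up space.

A CYP152 grown this way can be about half without heme. Why the supplements fall short is unknown, but the result would be a weak reactor, and the coupling chemistry might get the blame. Much of the empty protein accepts hemin in the lysate, which can bring occupancy to about 75%, so use this route.

1. Lyse in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0, and centrifuge.
2. Add polyethylenimine to 0.1%, centrifuge, and measure total protein in the supernatant.
3. Add 0.02 mg hemin per mg of protein and leave for 16 hours, preferably cold and dark.
4. Centrifuge, bind to Ni-NTA, wash with 50 mM imidazole, elute with 250 mM, and desalt.
5. Measure heme by pyridine hemochromagen and protein by Bradford, and record their molar ratio before coupling.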